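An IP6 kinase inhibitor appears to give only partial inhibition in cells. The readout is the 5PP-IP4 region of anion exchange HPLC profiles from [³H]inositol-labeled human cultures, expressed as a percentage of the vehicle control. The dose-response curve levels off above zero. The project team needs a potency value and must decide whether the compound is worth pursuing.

Establish the assay's floor before rejecting the compound. Even complete IP6K loss can leave an unidentified species at this position, although most of the untreated peak may be IP6K-dependent.

Check the integration first. The preceding I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak can rise when IP6Ks are lost, so a wide window can disguise inhibition. Run standards for both peaks, collect finer fractions and integrate them individually.

Label an IP6K1/IP6K2 double knockout alongside the treated cultures, confirming that it lacks detectable IP6K3, IP7 and IP8. Normalize all peaks to lipid counts, then to vehicle-treated wild type. With R as the knockout value and T as the treated value, fractional inhibition is (1 − T) ÷ (1 − R). Refit the curve using at least three experiments. A plateau near R is consistent with full inhibition, which loss of IP7 would support.

This correction assumes that neither knockout nor drug changes the remnant. Evidence for the pattern is limited to one cell line and separation method, so determine R in your own system.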